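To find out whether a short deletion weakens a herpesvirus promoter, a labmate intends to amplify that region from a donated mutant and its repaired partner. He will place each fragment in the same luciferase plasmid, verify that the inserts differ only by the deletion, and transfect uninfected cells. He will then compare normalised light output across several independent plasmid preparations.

This design supports the intended conclusion. Trouble arises when the viruses themselves are compared, because a mutant and its repaired partner can differ by about a dozen protein-altering mutations outside the target. That comparison calls for sequencing both whole genomes. Here, only the verified fragments enter the cells, in identical vectors. The rest of each viral genome is absent, so its mutations cannot influence the signal. He should proceed without sequencing the viral stocks and attribute a reproducible drop in reporter activity to the deletion.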